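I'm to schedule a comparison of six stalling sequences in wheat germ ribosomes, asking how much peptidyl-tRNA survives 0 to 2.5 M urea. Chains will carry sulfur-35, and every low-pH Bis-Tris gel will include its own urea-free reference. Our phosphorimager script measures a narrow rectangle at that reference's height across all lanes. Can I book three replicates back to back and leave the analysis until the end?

Isotope decay between the first and last replicates would be the obvious worry, but it cancels when each gel is normalised to its own reference.

What the schedule postpones is any test of whether a band stays where the script expects it. Molecules can carry an effect of their earlier treatment into a denaturing gel. If that effect follows the dose, every replicate repeats the same measuring error, and good agreement makes it look real.

My dose is urea, and my band is a protein with a tRNA attached. In one ribosome system, that species runs faster after intermediate urea concentrations. The cause is unknown, so I can't say that plant complexes will do likewise, or by how much. If they do, the band will slide out of the bottom of the rectangle, and I'll underestimate survival. I might even rank the sequences by how far their bands move.

So the first booking should be a pilot covering the urea series for each construct. After incubation I'll digest part of every sample with RNase A, run it beside the remainder, and inspect the full images. A dip in the undigested lanes with a level digested row would identify a tRNA-dependent mobility change, which I mustn't score as cleavage or unfolding. Uneven digested lanes would send me to check digestion, proteolysis and the gel itself.

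If there is a dip, I'll alter the script to position its rectangle lane by lane, keeping clear of the free chain. Then I can book the three replicates together.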